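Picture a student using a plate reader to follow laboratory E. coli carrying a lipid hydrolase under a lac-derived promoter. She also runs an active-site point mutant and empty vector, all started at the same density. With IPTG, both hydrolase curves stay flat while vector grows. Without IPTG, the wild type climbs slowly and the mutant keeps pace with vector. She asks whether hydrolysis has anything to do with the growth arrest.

Her best evidence is in the uninduced wells. These promoters leak, so those wells test a small dose of enzyme. Full induction may supply so much mutant that its remaining activity stops growth too, and two flat curves cannot reveal a difference. She should compare uninduced growth rates against vector, repeat with fresh, independent transformants, and confirm that the mutant protein is made. A defect confined to wild type supports a role for hydrolysis. Why the induced mutant fails remains uncertain, and assaying its activity in vitro would help settle that.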